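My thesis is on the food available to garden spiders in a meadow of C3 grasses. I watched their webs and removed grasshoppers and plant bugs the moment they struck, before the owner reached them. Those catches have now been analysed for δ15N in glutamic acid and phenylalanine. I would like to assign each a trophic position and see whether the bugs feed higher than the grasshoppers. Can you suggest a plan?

The standard calculation will serve you well. Projects like yours need an extra term when the nitrogen has passed through a spider, whose own step seems to add around 1.9‰ to the amino acid spacing instead of 7.6‰. Your vials contain grasshoppers and bugs collected before they were bitten. Touching a web does not change their amino acids, and adding the spider term would wrongly lift them by about 0.75 levels.

For each insect, subtract phenylalanine δ15N from glutamic acid δ15N to get the spacing, S. With the C3 plant baseline of −8.4‰, its trophic position is:

TP = 1 + (S + 8.4) / 7.64

Combine your analytical error with standard deviations of 1.6‰ for the baseline and 0.6‰ for enrichment. Then compare the two groups, remembering that an error in a shared baseline cancels from their difference.

Expect strict plant feeders near 2, but let the data decide. Some plant bugs also eat insect eggs or aphids, so a value of 2.5 could be real and is no reason to reset the baseline.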